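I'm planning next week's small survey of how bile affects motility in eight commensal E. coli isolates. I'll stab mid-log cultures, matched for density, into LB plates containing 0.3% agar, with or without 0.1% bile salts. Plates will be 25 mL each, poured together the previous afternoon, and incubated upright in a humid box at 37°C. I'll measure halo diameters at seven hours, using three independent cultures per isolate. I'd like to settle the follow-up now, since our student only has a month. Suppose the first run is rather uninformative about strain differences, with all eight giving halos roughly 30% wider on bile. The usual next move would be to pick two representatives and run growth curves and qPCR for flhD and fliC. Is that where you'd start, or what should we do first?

Growth curves and qPCR would be better as a second step. Faster growth can widen halos, but bile salts are unlikely to improve E. coli growth in LB. Plate age, volume and inoculum are matched, so they offer no ready explanation either. Nor is a shared response suspicious in itself, since eight members of one species could sense bile in the same way.

The harder problem is that bile is added to the plate as well as to the cells. Bile salts are surfactants, and they could change wetting or the ease of passage through such a weak gel. That could widen every halo by a similar proportion without any change in motility. The student might then spend the month attaching a modest shift in fliC expression to a phenotype it never caused, while unchanged expression would leave swimming speed and tumbling unexamined.

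A nonmotile strain would reveal passive spreading, but it would stay at the stab even if bile made the gel easier for swimmers to cross. Another detergent would also be ambiguous, because it could affect both agar and membranes differently. The more direct comparison is to remove the agar and see whether any effect remains.

The first few days should therefore go to growing two isolates in liquid LB with and without 0.1% bile salts, using three cultures each, and recording short phase contrast videos at matched density and temperature. Score motile fraction, speed and tumble frequency, focusing away from the glass because bile may alter sticking. More swimmers or faster swimming would justify the growth curves and qPCR, whereas altered tumbling would point toward chemotaxis. Unchanged swimming would redirect the month toward the gel or the gradients that form within it.

A plate effect remains a risk and not a prediction, but confidence is high that watching the cells swim should come before extracting RNA.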